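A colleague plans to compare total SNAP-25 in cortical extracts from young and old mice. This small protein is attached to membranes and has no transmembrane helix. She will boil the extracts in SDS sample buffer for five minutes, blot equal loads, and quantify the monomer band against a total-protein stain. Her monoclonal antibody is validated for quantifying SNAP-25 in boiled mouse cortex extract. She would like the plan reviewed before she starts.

The plan is sound. A small membrane-associated protein does deserve a moment's thought at the heating step, because boiling abolishes the immunoblot signal of native *Helicobacter pylori* ComFC with at least one antibody. That is a reason to compare heated and unheated aliquots when nobody knows how a protein and antibody tolerate boiling.

Here the antibody is already validated for this protein, in this tissue, after boiling. Whatever makes the ComFC band disappear, it does not prevent detection in her assay.

Her measurement also needs the heat. Some SNAP-25 is held in SNARE complexes that survive SDS at room temperature and run well above the monomer. Without boiling, the monomer band would leave out that pool, and an age difference in complex assembly could be mistaken for a difference in total protein.

She should heat all the samples identically, put both age groups on each gel, and keep the signal within the linear range of detection. She can go ahead and boil for five minutes as proposed.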